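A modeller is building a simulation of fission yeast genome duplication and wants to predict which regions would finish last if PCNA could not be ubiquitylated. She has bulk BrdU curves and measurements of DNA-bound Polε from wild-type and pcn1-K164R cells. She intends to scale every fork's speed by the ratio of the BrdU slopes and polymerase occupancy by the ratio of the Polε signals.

Each measured difference combines lost modification with altered protein. Ligase deletions isolate the first term. Since rad18Δ barely slows bulk replication, and neither rad18Δ nor SUMO-ligase-deficient pli1Δ detectably lowers bound Polε, her ratios probably measure faulty PCNA.

She should instead fit rad18Δ and wild-type BrdU sequencing at equal global progress, G, the fraction of final bulk signal:

Local fraction replicated = G × enrichment over input / fully replicated enrichment.

Expect lagging late regions, alongside less loaded PCNA and more gaps. Laboratories disagree, so she should first check the deletions beside K164R.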